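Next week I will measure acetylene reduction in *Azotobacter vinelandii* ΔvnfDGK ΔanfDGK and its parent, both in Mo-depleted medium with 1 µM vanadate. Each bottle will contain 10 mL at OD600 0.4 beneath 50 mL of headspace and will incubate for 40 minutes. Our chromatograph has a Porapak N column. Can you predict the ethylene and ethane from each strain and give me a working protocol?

Mo-starved cells of this mutant, given vanadate, can make about as much ethylene as the parent, with the same ethane fraction of roughly 0.6%. The genotype suggests almost no activity, but the cells accumulate NifDK and keep the genes for making FeV-co, which NifDK plausibly accepts.

1. Strip the medium by incubating Mo-starved cells in it for an hour. Centrifuge, filter and store it in polypropylene. Clean reagents and acid-washed glass alone leave a few nanomolar Mo.
2. Exhaust internal stores through at least three passages with ammonium and no added Mo. Wash the cells and derepress at OD600 0.3 for about eight hours.
3. Prepare the same standards for both strains. Use ppm ≈ 25 × rate × OD600 × culture mL × minutes / headspace mL. A planning rate of 1.7 nmol/min/mL at OD600 1 gives about 135 ppm ethylene and 0.8 ppm ethane in your bottles. Refine the range after a pilot.
4. Inject about 50 µL for ethylene alone, and 500 µL with the column at 60°C for ethane. Make sure you could see 0.3% ethane before calling it absent, and do not demand 2–3% as proof of Mo-independent activity.
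5. Run cell-free blanks, a Mo-depleted ΔnifDK culture and cultures with 1 µM Mo. Expect ΔnifDK to give a similar rate with about double the ethane fraction. Mo-replete cultures should run around eightfold faster with no detectable ethane.
6. Before suspecting a mixed culture, confirm the deletions by PCR and immunoblot for NifDK, VnfK and VnfG. Ethane does not identify the protein.
7. Measure cellular Mo by ICP-MS, aiming below 0.7 pmol per mL at OD600 1. Allow 0.2 nmol ethylene/min per pmol and compare that with your rate.

The evidence is limited, and testing FeV-co insertion requires a vanadium-free control and analysis of purified NifDK. Equal ethylene output also does not establish equal N₂ fixation or growth.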